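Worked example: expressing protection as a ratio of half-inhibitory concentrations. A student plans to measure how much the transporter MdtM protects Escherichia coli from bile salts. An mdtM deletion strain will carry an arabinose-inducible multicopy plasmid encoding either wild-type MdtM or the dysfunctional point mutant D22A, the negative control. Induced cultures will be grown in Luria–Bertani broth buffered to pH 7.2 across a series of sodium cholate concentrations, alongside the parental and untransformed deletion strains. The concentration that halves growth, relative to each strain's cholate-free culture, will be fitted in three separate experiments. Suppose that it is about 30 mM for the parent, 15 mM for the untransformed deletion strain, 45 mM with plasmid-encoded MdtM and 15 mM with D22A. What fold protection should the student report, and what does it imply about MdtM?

The best-matched comparison is between the two plasmid strains, which share the deletion, vector, induction and medium. Normalising each to its own cholate-free growth also removes simple differences in growth burden.

What might not cancel is the amount of membrane protein, since D22A could accumulate differently from wild type. That would inflate the ratio if the mutant sensitised cells to cholate, or shrink it if the mutant retained activity. However, D22A gives 15 mM, exactly like the untransformed deletion, so neither effect is apparent, and either baseline gives the same answer. Poor D22A accumulation would weaken a claim that residue 22 is specifically required for transport, which a membrane immunoblot could address, but it would not alter the protection measured. The parent's advantage over the deletion also shows that protection occurs without overexpression.

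Your student should report threefold protection, 45 mM divided by 15 mM, for plasmid-encoded MdtM relative to D22A. Chromosomal MdtM gives twofold protection, and the plasmid raises tolerance to 1.5 times the parental level. MdtM therefore contributes to cholate resistance under these conditions, consistent with efflux, although the ratio describes growth tolerance at this expression level and is not a transport rate.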